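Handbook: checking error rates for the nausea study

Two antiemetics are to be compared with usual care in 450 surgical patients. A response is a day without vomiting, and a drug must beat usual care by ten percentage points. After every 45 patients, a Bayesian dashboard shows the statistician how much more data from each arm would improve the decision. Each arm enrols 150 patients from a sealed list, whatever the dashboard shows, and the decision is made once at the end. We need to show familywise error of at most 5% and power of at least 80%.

A hasty review would charge this study for its interim looks and demand a later first look that changes nothing. Extra false positives can arise when expected-loss calculations actually close arms, probably because a closed arm keeps a lucky estimate and can still win. Here every arm reaches 150 patients regardless, so the ordinary single-stage check is right.

1. Write down null and alternative response rates. Give all arms the usual-care rate under the null, and use a worthwhile improvement under the alternative, because both error rates depend on these choices.
2. Simulate 5,000 trials per scenario, drawing binomial responses for 150 patients per arm. Leave out the dashboard, since it affects neither the data nor the decision.
3. Give each arm a Beta(1 + responses, 1 + failures) posterior. This combines a uniform prior with all of that arm's outcomes.
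4. Draw repeatedly from the three posteriors, noting which drugs beat usual care by 0.10: neither, the first, the second or both. Choose the most frequent answer, because it is the decision most likely to be correct.
5. Count the share of null trials naming any drug, which is the familywise error. Count the share of alternative trials meeting the protocol's definition of success, which is the power.
6. If either misses its target, revise the size or margin and repeat. No spare error needs reserving for dropped arms, because there will be none.
7. Confirm the chosen design with new random seeds. The standard error near 5% is about 0.3 percentage points, so run more trials if the result is borderline.

If both targets are met, approve the design as written. Recalibrate if an amendment ever lets the dashboard close arms or end recruitment.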